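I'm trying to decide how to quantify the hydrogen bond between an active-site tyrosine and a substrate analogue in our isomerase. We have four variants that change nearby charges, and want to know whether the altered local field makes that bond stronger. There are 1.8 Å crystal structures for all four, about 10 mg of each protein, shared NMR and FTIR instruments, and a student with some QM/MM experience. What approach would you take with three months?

I'd use proton NMR of the tyrosine hydroxyl as the main measurement, paired with binding thermodynamics and modest QM/MM. NMR is sensitive to changes of a few hundredths of an ångström in a short hydrogen bond, which your 1.8 Å structures cannot resolve, while binding data tell you whether they matter energetically.

Spend two weeks testing one variant at 0.3 to 0.5 mM with saturating analogue, 5 to 10% D₂O and a temperature near 5 °C. For a 30 kDa subunit, a 300 µL Shigemi sample takes 3 to 4.5 mg, mostly recoverable. Use jump-return water suppression, since presaturation can erase the signal. Look for a ligand-dependent peak around 10 to 18 ppm, then compare all four under identical conditions. A downfield shift generally means a shorter bond.

Start making the tyrosine-to-phenylalanine mutants immediately, ideally in all four backgrounds. They support the peak assignment and provide double-mutant cycles, which help separate the tyrosine's contribution from direct attraction between the altered charges and the ligand. In month two, measure affinities in triplicate by fluorescence or absorbance, or by small-cell ITC if there is no optical signal. A tenfold affinity change is 5.7 kJ/mol at 25 °C. Check at least two pH values, because shifted protonation equilibria can masquerade as altered bond strength.

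Meanwhile, have the student run MD on each variant, followed by QM/MM on 30 to 50 snapshots, treating the tyrosine, ligand and direct hydrogen-bond partners with dispersion-corrected hybrid DFT. Calculate the field along the bond and the proton shifts, and trust the field ranking only if the shifts follow experiment. In small dimers, a field can strengthen a hydrogen bond by polarizing it while barely changing its length. That may not carry over to an active site, but before reading equal distances as equal strengths, compare tyrosine-ligand interaction energies, calculating the pair and each fragment in the same surrounding charges.

FTIR is the better first choice if your analogue accepts the bond through a carbonyl and the protein is too large, or exchange too fast, for NMR. It needs roughly 2 mM protein in 10 to 20 µL, ideally with a carbon-13-labeled analogue to identify the band. With Stark calibration it estimates the local field, including the hydrogen bond's own contribution.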